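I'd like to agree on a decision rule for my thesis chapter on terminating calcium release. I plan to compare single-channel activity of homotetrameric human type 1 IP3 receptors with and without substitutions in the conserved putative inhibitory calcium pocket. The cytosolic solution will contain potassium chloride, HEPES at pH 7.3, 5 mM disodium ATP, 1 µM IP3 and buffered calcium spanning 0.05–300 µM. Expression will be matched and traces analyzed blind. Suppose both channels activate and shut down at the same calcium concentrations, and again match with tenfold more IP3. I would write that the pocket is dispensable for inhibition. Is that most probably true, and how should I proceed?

Matching curves would show that the pocket is unnecessary in this solution, so the issue is whether the solution could conceal its contribution. Expression differences and scoring bias are already controlled. The calcium range should cover both limbs of the response, and observing shutdown confirms that inhibition was reached. IP3 can shift calcium inhibition, but agreement at two concentrations makes masking by IP3 less likely, although both may be near saturation.

ATP, however, never varies. It is an allosteric regulator of this receptor, and 5 mM without magnesium supplies far more free ATP than cytosol does. It also binds calcium. Calibrating free calcium corrects the horizontal axis, but a second effect remains: as free calcium climbs into the tens and hundreds of micromolar, much of the free ATP becomes calcium-bound, reaching millimolar concentrations of the complex. The descending limb therefore reflects rising calcium together with a changing nucleotide ligand.

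Both channels experience that change, but this does not make it harmless. Strong ATP modulation could override the pocket's influence, leaving both channels to close through another route, perhaps a weaker calcium site or an action of calcium-bound ATP. Their curves would then coincide even if the pocket mediated inhibition under other conditions, and extra IP3 would not expose the difference. The exact mechanism is uncertain, but the risk is substantial enough that general dispensability should not be treated as the probable reading.

The comparison should be repeated at low ATP, around 0.1 mM, with free calcium verified by electrode in both sets of solutions. If the mutant then shows weaker or right-shifted inhibition, the pocket contributes in an ATP-dependent manner. If the curves still agree within a preset equivalence margin, the substituted residues are probably dispensable. Until then, the chapter should say only that the substitutions did not alter inhibition at 5 mM ATP.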